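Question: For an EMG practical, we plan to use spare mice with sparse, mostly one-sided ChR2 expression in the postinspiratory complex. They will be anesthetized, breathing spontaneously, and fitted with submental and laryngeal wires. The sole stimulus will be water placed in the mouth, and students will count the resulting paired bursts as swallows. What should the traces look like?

Best answer: Patchy access to a coordinating circuit makes one pause, since driving only some of its cells can produce muscle activity that imitates the full behavior. When mice like yours are stimulated optically, both channels can fire, apparently with the laryngeal peak first and with bursts that last only as long as the pulse allows. Those responses need their own category, or they inflate the swallow count.

For that to happen, though, the opsin has to determine which neurons get recruited, and you are delivering no light. Water engages the swallow generator through its ordinary sensory pathways, regardless of which cells carry ChR2.

Expect normal swallows, seen as brief, stereotyped bursts with the submental peak followed by the laryngeal peak. Your students can count them just as you planned.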